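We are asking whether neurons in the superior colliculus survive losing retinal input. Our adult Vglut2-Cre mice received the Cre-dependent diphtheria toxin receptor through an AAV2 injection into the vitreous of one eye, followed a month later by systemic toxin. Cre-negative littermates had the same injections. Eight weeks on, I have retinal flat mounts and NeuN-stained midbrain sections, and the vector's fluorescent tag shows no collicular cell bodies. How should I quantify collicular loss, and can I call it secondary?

Yes, you can treat it as secondary. A blank endpoint reporter misleads when the counted cells carry a receptor allele and may have expressed it at dosing, with their fluorescence fading afterward. Your receptor gene arrived in a vector placed in the eye, so collicular neurons lack it whatever their Cre history.

Confirm ganglion cell loss in the flat mounts. Then count NeuN-positive cells blind in the opposite colliculus, using stereology to allow for shrinkage. Report 100 × ablated count / control count against your injected littermates, treating each mouse as one replicate.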